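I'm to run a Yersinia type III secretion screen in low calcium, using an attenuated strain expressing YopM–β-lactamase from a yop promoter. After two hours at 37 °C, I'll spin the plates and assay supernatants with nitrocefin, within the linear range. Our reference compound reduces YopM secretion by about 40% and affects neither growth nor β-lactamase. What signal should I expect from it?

Toxicity would be the usual worry, but this compound leaves growth alone. I'm more interested in asking a reporter to reveal a partial defect. If the signal comes from a later step that runs fully on reduced input, the defect disappears. The yop promoter brings that to mind, because its feedback seems to need about 70% inhibition, and expression can stay normal when secretion falls by 30–50%.

But that trap requires the signal to depend on feedback. Mine comes from enzyme that has left the cells. Even if transcription carries on unchanged, any fusion protein that isn't exported ends up in the pellet, and the colour is proportional to what remains above it.

I therefore expect about 60% of the vehicle signal after subtracting the secretion-null background. I'll run the protocol as written, reading at 490 nm and setting the cutoff from replicate noise.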